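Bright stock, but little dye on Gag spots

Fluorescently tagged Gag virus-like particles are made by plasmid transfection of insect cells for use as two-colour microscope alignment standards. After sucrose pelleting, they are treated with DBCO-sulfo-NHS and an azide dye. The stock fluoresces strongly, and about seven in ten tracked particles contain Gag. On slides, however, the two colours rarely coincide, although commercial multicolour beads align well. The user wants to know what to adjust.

The three particles in ten that lack Gag are the clue. They are probably extracellular vesicles, which can be much more reactive than VLPs budding alongside them. In HEK293 preparations, such a minority can carry almost all the dye. Insect cells need their own test.

Take f = 0.3 and measure mean dyes per particle, M, less a control without DBCO. Label vesicles from mock-transfected insect cells, matching growth history, vesicle concentration and reaction conditions. If their load, E, approaches M/f, vesicles alone explain the bright stock. Estimate the VLP load as (M − fE)/(1 − f), with propagated errors, assuming the control vesicles are representative.

On the slides, report the fraction of Gag spots with dye within about 200 nm, and compare brightness between populations. Dim VLPs may still hold tens of dyes. A dye-only share near 30% indirectly suggests that most vesicles are labelled.

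If both checks implicate vesicles, try encoding the second colour genetically. Adding more reagent may simply brighten the vesicles.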